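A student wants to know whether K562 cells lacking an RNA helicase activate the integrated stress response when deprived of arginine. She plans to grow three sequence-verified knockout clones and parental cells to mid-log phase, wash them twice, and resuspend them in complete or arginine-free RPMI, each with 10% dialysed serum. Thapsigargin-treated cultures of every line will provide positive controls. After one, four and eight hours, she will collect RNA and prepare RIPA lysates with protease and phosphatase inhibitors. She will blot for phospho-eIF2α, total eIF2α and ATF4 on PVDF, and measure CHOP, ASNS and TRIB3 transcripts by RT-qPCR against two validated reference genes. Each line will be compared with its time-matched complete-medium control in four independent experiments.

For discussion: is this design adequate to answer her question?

Whether the cells actually run short of arginine is the first thing to establish. RPMI contains about 1.1 mM, and if each wash leaves roughly 2% of the previous liquid, two washes and resuspension reduce carryover to well below a micromolar. Dialysed serum should add little. Internal free arginine is small beside the demands of protein synthesis and should last roughly minutes to tens of minutes. Protein breakdown returns some, but cannot sustain net growth, and standard RPMI supplies no citrulline from which to make more. Starvation should therefore develop early in her time course.

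The opposite risk is that the complete-medium controls also become depleted. However, eight hours is only about a third of a K562 doubling, so cells at ordinary densities should use a small share of the nutrients in fresh medium. Any stress from washing or switching to dialysed serum is shared by the time-matched controls.

The readouts move at different speeds, which her sampling accommodates. Phosphorylation of eIF2α can rise within an hour and then fade through GADD34 feedback, while ATF4 protein and its target transcripts generally accumulate over several hours. Even if she misses the phosphorylation peak, the later measurements should register the response. Severe starvation could limit ATF4 synthesis, but recycled arginine usually supports some translation, and the phosphorylation readout does not require new protein.

Losing the helicase might raise basal stress or impair ATF4 production generally. Each line's own control reveals its baseline, and thapsigargin tests whether the shared downstream machinery works. Thapsigargin acts through PERK rather than GCN2, but starved parental cells provide the check on the starvation treatment itself. Three clones make a clonal peculiarity unlikely, and she does not need to identify the kinase to establish activation.

I am fairly confident that the design is adequate, and I would have her go ahead as planned. The risk of missing a substantial response, or mistaking handling stress for one, appears low.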